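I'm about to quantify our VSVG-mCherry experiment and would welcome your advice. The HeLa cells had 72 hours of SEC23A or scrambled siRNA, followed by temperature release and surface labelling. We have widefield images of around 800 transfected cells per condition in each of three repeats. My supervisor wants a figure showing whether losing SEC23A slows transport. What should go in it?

The SEC23A defect grows with cargo load, probably because SEC23B keeps up when there is little to export. Expect perhaps a tenth less transport in ordinary expressers and nearly a third less in bright ones, though evidence for those sizes is slim. One pooled bar could therefore look normal.

Draw three panels instead, retaining your brightest healthy cells. Within each repeat, cut both conditions at the scrambled sample's 40th and 80th mCherry percentiles. Plot knockdown median surface/total relative to control, after background subtraction, and name the high panel as your main test beforehand. Add transport-versus-expression curves to check that the gap widens.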